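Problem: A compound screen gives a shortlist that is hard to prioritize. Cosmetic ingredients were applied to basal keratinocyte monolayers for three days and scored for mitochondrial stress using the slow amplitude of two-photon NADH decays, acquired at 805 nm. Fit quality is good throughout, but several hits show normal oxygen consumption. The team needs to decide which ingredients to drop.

Possible cause: Keratin fluorescence (about 1.5 ns) overlaps NADH in color and location, and even good fits count it as bound NADH. Its contribution increases steeply from about 780 nm.

Remedy: Rescreen at 720–750 nm before dropping anything. Scan excitation across 725–810 nm in these cells and in keratin-free cells. Lengthening toward 1.5 ns in keratinocytes alone implicates keratin, so stay below its onset. Immunoblot hit-treated cultures for keratin and, if possible, compare keratin 5 knockdown with a non-targeting control. Shorter excitation leaves some interference, so treat amplitude ratios as apparent.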